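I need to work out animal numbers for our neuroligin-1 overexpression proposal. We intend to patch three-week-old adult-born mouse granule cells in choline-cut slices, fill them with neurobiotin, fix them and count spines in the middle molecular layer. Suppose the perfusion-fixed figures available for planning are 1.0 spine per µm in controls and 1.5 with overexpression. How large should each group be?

Normally I'd enter the difference of 0.5 spines per µm into a power calculation, but that would leave us underpowered. Cells like ours show a little over half the perfused density after filling in slices, and a brilliant fill is no guarantee against this. The neuroligin-1 ratio stays similar while the absolute difference roughly halves.

Provisionally, I'll multiply both means by 0.56. That gives 0.56 and 0.84 spines per µm, a difference of 0.28. Sample size scales with (standard deviation ÷ difference)², so at an unchanged standard deviation I'd need about three times as many mice. A smaller spread would reduce that, so I need the filled-cell variance too.

The pilot should cover both groups, matched for age, layer and imaging depth. I'll count anti-GFP-stained spines in perfused, unpatched slice and filled cells, plus the neurobiotin channel, then substitute our own filled-to-perfused ratio.

I'll budget for detecting 0.28 spines per µm against filled controls and revise the numbers after the pilot.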